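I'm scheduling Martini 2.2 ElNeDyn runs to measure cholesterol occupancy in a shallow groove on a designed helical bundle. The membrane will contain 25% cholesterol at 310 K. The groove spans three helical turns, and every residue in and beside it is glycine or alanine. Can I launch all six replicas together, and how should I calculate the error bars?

Launching everything at once is risky when a site's shape depends on parts that the restraints don't reach, since all the repeats can inherit one distortion. With ElNeDyn, that happens when a bulky side chain turns from the core into the membrane, changing cholesterol binding over an unchanged backbone. Such residues need checking against the atomistic structure, and restraining throughout if the flip is artificial.

But this requires a side chain that can swing. Martini 2.2 represents glycine and alanine by a single backbone bead each, so your groove is built entirely from beads that the network holds.

Launch all six with the ordinary network and independently mixed lipids. Discard the initial period while occupancy settles, calculate one occupancy per replica, and report the mean with its standard error across the six.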